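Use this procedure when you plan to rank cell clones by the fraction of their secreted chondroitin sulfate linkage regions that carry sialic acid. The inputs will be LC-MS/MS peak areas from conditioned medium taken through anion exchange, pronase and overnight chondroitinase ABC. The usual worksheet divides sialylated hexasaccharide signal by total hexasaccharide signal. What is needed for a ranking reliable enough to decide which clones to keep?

The ranking requires comparable digestion. Nucleic acids co-purify on anion exchange and can inhibit the lyase, leaving mostly octasaccharides outside the worksheet. This occurs in rat insulinoma material and is a risk for other clones.

1. Remove nucleic acids from every sample first. Use 20 mU benzonase per 20 µg of glycosaminoglycan in 50 mM Tris-HCl, pH 8.0, 1 mM CaCl2 and 2 mM MgCl2 (37 °C, 2 hours).

2. Inactivate with heat and centrifuge (500 × g, 2 minutes). Give the supernatant three water washes on a 10 kDa filter (5000 × g, 5 minutes each), then add lyase. Keep these steps, as they may help restore digestion.

3. Quantify remnants of six to fourteen sugars, including sulfated and sialylated species, because longer ones can persist.

4. Compare size distributions, so that uneven digestion is not mistaken for a clonal trait.

5. Use the hexasaccharide ratio when every clone shows a clean chromatogram and about nine-tenths hexasaccharide signal. Otherwise, postpone ranking and test more or fresh lyase against a standard.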